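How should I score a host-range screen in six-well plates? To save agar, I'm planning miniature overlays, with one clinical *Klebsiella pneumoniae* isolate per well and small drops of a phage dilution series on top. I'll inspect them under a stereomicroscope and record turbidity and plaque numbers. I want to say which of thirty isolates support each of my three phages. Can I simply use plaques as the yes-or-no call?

Counts near those on your propagation strain are a clear yes. But **wells with an opaque zone and no plaques need a broth test**. With conventional spot plates, some clinical *K. pneumoniae* isolates that look like this raise the titre in liquid, although most don't. Expect the same with miniature lawns.

For every such pair:

1. Grow the isolate to exponential phase in LB, add 0.1 phage per cell, and record the starting titre.
2. Set up phage in sterile LB, phage with its propagation strain, and the isolate by itself.
3. Shake at 110 rpm for 24 hours at 37 °C.
4. Remove the cells and titrate on the propagation strain.
5. Rerun the test if the propagation-strain culture didn't amplify. If the isolate by itself produces plaques, identify the progeny before scoring.
6. Divide final by starting titre in independent repeats. A reasonable positive is a consistent rise beyond titration error and any change in sterile LB. Don't demand tenfold, as rises can be smaller.

Why does it happen? That isn't settled. The phage might make progeny yet spread too poorly through a lawn to form plaques. Broth might instead enrich a rare mutant or phage that escaped restriction, or the isolate might release a prophage. In those cases your bulk stock wouldn't be what grew.

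If that distinction matters, spot recovered phage and original stock on the isolate at matched titres. Plentiful plaques from only the recovered sample mean you should report adapted phage. If neither plaques, poor spread, a non-plaquing variant and a prophage released only on infection all remain possible.

The uncertainty limits your interpretation, but it doesn't change the test or the scoring. Count reproducible risers as hosts in their own "amplifies in broth" column, and leave the other zone-only pairs out as "no amplification detected under these conditions".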